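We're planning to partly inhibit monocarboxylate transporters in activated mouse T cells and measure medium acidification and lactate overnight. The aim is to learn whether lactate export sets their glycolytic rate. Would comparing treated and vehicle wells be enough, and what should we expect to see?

Output may well fall, because lactate strongly slows mouse T-cell glycolysis. Lactate-tolerant pancreatic cancer cultures maintain theirs, perhaps through build-up restoring efflux, but labs' findings differ, so test your cells.

Your comparison alone cannot identify the cause, since fewer cells or a more acidic cytoplasm also lowers output. Add viable counts, intracellular pH at every dose and an L-lactate challenge at matched pH. Measure permeability by rapid lactate washout with a pH dye, initially and next morning.

Favour export limitation if sustained output per cell falls in proportion to permeability while intracellular pH holds.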